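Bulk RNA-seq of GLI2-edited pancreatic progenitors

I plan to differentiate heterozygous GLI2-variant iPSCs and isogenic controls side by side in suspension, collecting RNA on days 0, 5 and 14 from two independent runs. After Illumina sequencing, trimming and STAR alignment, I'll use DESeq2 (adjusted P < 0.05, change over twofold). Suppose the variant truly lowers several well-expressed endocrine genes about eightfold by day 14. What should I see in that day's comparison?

Your medium deserves the first look, because pancreatic protocols often include a Hedgehog inhibitor such as SANT-1. Besides steering cells towards pancreas, it acts upstream of GLI2 and could narrow the difference between genotypes. However, you are supposing an eightfold effect in these cultures, so any such damping is already included. It would affect how you generalise the result, but not whether you detect it.

Suspension culture also does more than keep cells off plastic. Aggregate size affects oxygen and factor access, and dissociation or straining at harvest can induce stress genes and lose fragile cells. To pull an eightfold difference below your cutoff, handling would have to favour the variant's endocrine transcripts about fourfold. That is unlikely with side-by-side cultures, especially if you lyse whole aggregates promptly. Extraction, trimming and alignment treat both lines alike, and a small GLI2 edit will not alter how reads from other genes map.

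The remaining concern is that two runs may differ in endocrine induction. With only two samples per genotype, DESeq2 borrows dispersion information across genes, which works well for large effects at high counts. Even with roughly 30% residual variation, the standard error would be about 0.4 to 0.5 log2 units against an effect of 3. Including run in the design absorbs shared shifts in efficiency, so it would take a nearly failed or strongly discordant run to hide these genes.

You should therefore see those endocrine genes clearly reduced on day 14, with log2 fold changes near −3 and adjusted P values comfortably below 0.05. Compare genotypes within that day using run plus genotype as the design. Other genes will probably change too, while some modest or weakly expressed changes will be missed. The bulk result will not tell you whether there are fewer endocrine cells or less transcript per cell, which staining or flow cytometry could resolve.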